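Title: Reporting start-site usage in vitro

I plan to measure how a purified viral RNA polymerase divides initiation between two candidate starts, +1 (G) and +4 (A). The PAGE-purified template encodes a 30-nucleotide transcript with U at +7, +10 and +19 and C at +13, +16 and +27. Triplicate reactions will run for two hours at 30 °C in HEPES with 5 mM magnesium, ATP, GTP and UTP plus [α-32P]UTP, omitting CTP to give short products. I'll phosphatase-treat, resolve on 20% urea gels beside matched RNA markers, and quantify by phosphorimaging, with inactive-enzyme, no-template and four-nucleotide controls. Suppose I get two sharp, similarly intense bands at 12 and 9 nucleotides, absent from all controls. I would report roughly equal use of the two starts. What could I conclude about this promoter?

Without CTP, transcripts should stop at +12, giving 12 nucleotides from +1 and nine from +4. Both contain the uridines at +7 and +10, so equal intensity would mean equal numbers of molecules. Phosphatase leaves those internal labels intact and removes mobility differences caused by terminal phosphates. Faster release of the shorter product need not bias the count, since each new round chooses between the same starts. Ordinary abortive products should also appear in the four-nucleotide control.

The harder question is whether the stop holds for two hours. A polymerase probably reaches it within seconds to minutes, leaving ample time for misincorporation. A rough rate of just one bypass per few hours would extend a substantial share of stalled chains. Trace CTP could also contribute, since 0.001 percent contamination of a 1 mM nucleotide supplies 10 nM, potentially comparable to the amount of transcript.

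Crucially, a chain starting at +4 that passes +13 stops next at +15, just before the C at +16. It is then exactly 12 nucleotides long and carries the same two labelled uridines. Both bands could therefore come from +4 alone. Markers cannot reliably establish sequence from mobility, and both products would disappear in all three controls.

The absence of longer bands offers some reassurance, because equally easy bypass at +16 would produce a 23-nucleotide RNA. However, misincorporation depends on local sequence, and a recent mismatch may encourage stalling or release, so the second stop could be much tighter than the first.

Equal use is plausible, but the risk of misassigning the longer band is too substantial to report it yet. One check should come first: repeat the reaction with the transcript's +16 C changed to A in the template design. A true +1 product will remain 12 nucleotides long, whereas readthrough from +4 should move towards 23. If both original bands persist equally, roughly equal productive initiation under these conditions can be reported with good confidence.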